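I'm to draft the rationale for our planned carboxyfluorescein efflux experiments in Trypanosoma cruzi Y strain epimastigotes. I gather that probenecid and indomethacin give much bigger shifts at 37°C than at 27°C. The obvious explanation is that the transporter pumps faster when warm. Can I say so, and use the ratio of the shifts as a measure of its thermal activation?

No, on both counts. These drugs do put roughly three to eight times as many cells in the retaining gate at 37°C, and I can state that outright. Faster pumping is only a candidate explanation, since warmth might instead strengthen the drugs' action. The ratio therefore can't stand for transporter activation.

The protocol is justified either way. I'll specify loading and efflux at 37°C with 7.5 mM probenecid or 600 µM indomethacin, plus a 27°C arm with its own control, and give easier detection as my reason.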